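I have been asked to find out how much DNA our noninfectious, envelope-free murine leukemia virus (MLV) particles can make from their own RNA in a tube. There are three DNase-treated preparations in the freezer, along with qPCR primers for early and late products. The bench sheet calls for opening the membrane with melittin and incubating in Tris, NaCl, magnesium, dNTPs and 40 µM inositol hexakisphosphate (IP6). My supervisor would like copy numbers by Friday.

If I ran this as written, I could blame good particles for a poor yield. The sheet lacks millimolar ribonucleotides, without which synthesis drops sharply and long products nearly vanish. I will add neutralized ATP to 6.7 mM final, although CTP at that concentration also works. GTP, UTP or extra IP6 would stabilize the cores without restoring full synthesis, so intact cores would prove little. The mechanism is unknown and the evidence comes from one buffer system, so I will compare DNA yield with and without ATP in ours.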